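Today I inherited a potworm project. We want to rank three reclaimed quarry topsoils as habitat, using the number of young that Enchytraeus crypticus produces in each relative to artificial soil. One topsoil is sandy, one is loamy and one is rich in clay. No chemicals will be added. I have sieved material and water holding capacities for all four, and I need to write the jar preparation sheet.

Potworms have moist skins, so what matters is how hard the soil holds its water. Using half capacity throughout could make the clay look like poor habitat simply through dryness. I'll measure water content across several suctions for each material, then wet them all to the suction of artificial soil at 55% of capacity, around 40 hPa. The topsoils may take 65–80%. I am borrowing that target from limited earthworm evidence, so I'll first run jars slightly wetter and drier to see whether it suits this species.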